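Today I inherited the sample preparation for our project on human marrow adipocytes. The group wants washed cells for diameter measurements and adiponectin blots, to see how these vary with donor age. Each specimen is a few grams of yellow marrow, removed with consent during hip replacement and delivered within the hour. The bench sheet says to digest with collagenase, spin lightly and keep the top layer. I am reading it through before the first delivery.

These adipocytes matured inside the donor and reach me without any time in culture. That matters because the word "marrow" made me think of marrow stromal cells differentiated in a dish, whose adipocytes may either sink or float. Six-day OP9 cultures can leave all stages in the pellet, while human stromal cultures can produce a floating layer, and the difference remains unexplained. Had I been given induced cultures, I would search both fractions before throwing anything out.

Mature cells from fresh yellow marrow give me no such reason to hesitate. Buoyancy in buffer requires lipid to occupy more than about two fifths of the cell, equivalent to a single droplet three quarters as wide as the cell itself. In these cells the droplet reaches almost from edge to edge. The bench sheet is right, and I'll follow it.

First I'll rinse the specimen, pick out bone fragments and cut the fatty tissue into small pieces. Next comes collagenase at 37 °C, with slow rocking until the pieces loosen. I'll strain the digest through a mesh wide enough to pass large fat cells and give it the light spin on the sheet.

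The adipocytes should gather in a pale band beneath any oil released during surgery or digestion. I'll lift that band with a wide-mouthed pipette, resuspend it in warm buffer and let it rise again, repeating until the liquid underneath is clear. The sediment of blood and stromal cells is not needed for this project and can go into the human tissue waste.

Finally, I'll image a portion with a nuclear stain, so that I measure intact cells and exclude bare oil drops, and extract protein from the remainder. Keeping digestion and handling consistent between donors will make the age comparison fair.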